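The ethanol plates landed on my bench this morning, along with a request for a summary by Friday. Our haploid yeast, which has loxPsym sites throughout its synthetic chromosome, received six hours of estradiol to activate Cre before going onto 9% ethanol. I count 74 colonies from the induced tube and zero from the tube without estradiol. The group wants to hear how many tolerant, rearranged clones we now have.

For now I have 74 candidates. That zero ties growth to the estradiol treatment, but says nothing about the chromosomes of the survivors. Cells that dodge recombination also dodge its lethal effects, so more than half of my colonies could be unrearranged. The basis for that guess is thin, and only genotyping will give me our number.

I will draw colonies at random and amplify across loxPsym sites, which also catches inversions. Then I will sequence a handful of negatives, looking at split reads and coverage. If p is the fraction positive by PCR and q is the fraction of sequenced negatives with rearrangements, I can report about 74 × [p + (1 − p)q] clones, with raw counts and uncertainty.

Next time I will make survival depend on Cre having acted. One promoter and start codon will drive an invertible pair of convergent, start-codon-free URA3 and LEU2 genes between opposed wild-type loxP sites. After checking switching and viability over time, I will select Leu+ cells on just enough ethanol to stop the parent, and genotype a sample again.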